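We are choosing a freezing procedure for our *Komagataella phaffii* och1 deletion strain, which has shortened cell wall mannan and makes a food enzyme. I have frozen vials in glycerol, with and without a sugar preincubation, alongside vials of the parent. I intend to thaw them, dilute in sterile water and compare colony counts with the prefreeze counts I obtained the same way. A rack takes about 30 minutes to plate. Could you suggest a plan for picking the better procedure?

The standard calculation divides the thawed count by the prefreeze count, but it assumes that dilution kills the same fraction of both samples. A strain with a weakened wall may suffer hypoosmotic shock in water, especially when freeze-injured and loaded with glycerol. If thawed cells tolerate dilution half as well as fresh ones, you will report half the true survival. Preincubation could change that factor and make the worse procedure look better.

Spend a few vials on checking this first. For both strains and procedures, dilute fresh and thawed cells into water, growth medium and sterile 1 M sorbitol. Leave them for 30 minutes, plate, and calculate recovery as each count divided by the count from medium. Look for shortfalls that vary with strain or treatment.

Adopt the liquid that gives consistently high recovery, use it for every sample and rinse, and plate promptly. Sorbitol is a sensible candidate, although I can't promise it suits this strain. If water loses fresh cells, freeze a new batch with new baseline counts. If recovery is unaffected throughout, keep your existing protocol.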